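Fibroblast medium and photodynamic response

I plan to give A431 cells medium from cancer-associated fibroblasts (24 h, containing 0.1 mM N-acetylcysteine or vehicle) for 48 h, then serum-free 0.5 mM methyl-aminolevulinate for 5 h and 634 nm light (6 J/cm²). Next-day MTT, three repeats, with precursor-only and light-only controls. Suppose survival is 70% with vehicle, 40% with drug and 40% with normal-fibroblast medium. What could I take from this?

Methyl-aminolevulinate treatment followed by MTT is a method suited to adherent tumour cells in defined medium. It relies on the cells making protoporphyrin IX, on nothing extraneous quenching the light-generated oxidants, and on dye reduction reflecting surviving cells. A431 cells fit well. The unusual feature here is their earlier exposure to conditioned medium containing an antioxidant thiol.

Carried-over N-acetylcysteine could in principle scavenge oxidants or reduce MTT directly. However, it starts at only 0.1 mM, oxidises over three days in culture, and is removed when the medium is replaced five hours before illumination. Appreciable scavenging generally takes millimolar concentrations. Moreover, scavenging, extra glutathione and direct dye reduction would all raise apparent survival, whereas survival falls from 70% to 40%. Such carry-over cannot explain the result and could at most slightly understate it.

Medium transfer also assumes that the drug acts on the donor cells. Residual N-acetylcysteine could instead alter a secreted factor or the A431 response to it during the 48 hours. Abolishing the whole 30-point advantage that way is less likely with such a low, declining dose, although adding the drug to vehicle-conditioned medium after collection would test it directly. Any growth differences between media are largely handled by expressing survival relative to each medium's own unilluminated control.

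Provided the precursor-only and light-only controls show little toxicity, the reasonable reading is that cancer-associated fibroblast medium makes A431 cells more resistant to this photodynamic treatment than normal-fibroblast medium does, and that including N-acetylcysteine during conditioning removes the advantage. The likeliest explanation is reduced output of protective soluble factors by the fibroblasts. The result does not identify those factors or show that the fibroblasts have become normal, and measuring protoporphyrin IX before illumination would help distinguish reduced photosensitiser accumulation from greater tolerance of damage.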